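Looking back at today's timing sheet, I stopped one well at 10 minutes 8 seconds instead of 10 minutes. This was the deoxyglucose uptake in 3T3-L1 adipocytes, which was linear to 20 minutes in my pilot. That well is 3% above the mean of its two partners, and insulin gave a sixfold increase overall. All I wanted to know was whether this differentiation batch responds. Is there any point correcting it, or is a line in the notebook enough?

A line in the notebook is enough. Eight seconds adds only 1.3% to a 10 minute uptake within your linear range, and a 3% difference between wells is ordinary scatter. Neither matters beside a sixfold insulin response, so keep the well as measured.

You could write, "One well stopped at 10 min 8 s, included without correction." This batch clearly responds, so go ahead and use it.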